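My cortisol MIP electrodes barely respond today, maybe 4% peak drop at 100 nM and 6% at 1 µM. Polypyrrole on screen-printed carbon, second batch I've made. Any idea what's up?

My best bet is that cortisol is still in the film, leaving few free sites. Compare your probe peak before and after extraction: if it barely grew, extract longer with fresh ethanol/water, or overoxidize in PBS, roughly 20 to 25 cycles from -0.2 to +0.8 V. Try any solvent on a bare strip first, since it can attack the inks.

Next most likely is a film that grew too thick and buried the sites. Compare the deposition charge with your first batch, and cut the cycles if it's higher. If it's much lower, suspect poor growth from aged pyrrole or a shifted printed reference. Pyrrole should be nearly colourless, so distil it or pass it through alumina if it's brown, and keep chloride constant.

The standards could also be off. Make fresh dilutions from an ethanol stock, match the solvent in the blank, and incubate for 15 minutes. If you have a working electrode from batch one, testing it is the quickest way to separate bad solutions from bad films.

Before remaking everything, run three blank incubations, because 4 to 6% could be entirely drift. If re-extraction and fresh standards don't help, make a small batch with clean pyrrole at half and full cycle counts, with non-imprinted controls alongside. If you use a ferrocene or ruthenium probe and its peak after extraction matches a bare strip's, try ferricyanide too, since the film may hinder your probe too little for binding to show.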